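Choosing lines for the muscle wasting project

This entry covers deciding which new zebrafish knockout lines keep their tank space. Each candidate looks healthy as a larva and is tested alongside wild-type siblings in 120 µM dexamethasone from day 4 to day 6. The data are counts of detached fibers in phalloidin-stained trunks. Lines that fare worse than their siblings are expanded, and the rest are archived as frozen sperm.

1. Never archive a line on counts from resting larvae alone. Fragile muscle can stain normally, perhaps because inactive fish put little load on it.
2. Finish dosing with one hour of free swimming at 39 °C. Warmth drives activity and brings out the detachment on which the decision depends.
3. Include vehicle groups and 28.5 °C groups for every genotype. These distinguish drug-dependent, inherent and spontaneous damage.
4. Verify that heated wild types show slight damage with drug and hardly any with vehicle. Support for these settings is limited, so shorten the hour if fish die or all groups tear badly.
5. Observe activity during heating. A line that barely swims may score misleadingly well.
6. Log deaths, then give tricaine and fix promptly. Sedating sooner would remove the exercise.
7. Score at least 20 larvae per group, blinded, across three independent experiments, so that one clutch cannot decide a line's fate.
8. Expand lines with excess drug-dependent detachment. Record the trait as susceptibility under heat challenge, since warming also stresses proteins.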